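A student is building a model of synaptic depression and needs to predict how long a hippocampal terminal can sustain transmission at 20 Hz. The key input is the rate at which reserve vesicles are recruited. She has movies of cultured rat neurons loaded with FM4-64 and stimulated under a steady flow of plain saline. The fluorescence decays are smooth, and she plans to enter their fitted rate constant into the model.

The saline contains nothing to capture dye from membranes. FM4-64 dissociates slowly, so some is retrieved after fusion despite the flow. If half stays, the model receives about half the true recruitment rate.

Before modeling, repeat the recordings with about 1 mM Advasep-7 or Captisol, both β-cyclodextrin scavengers, flowing during the wash, the baseline and, above all, the train. Findings differ among laboratories, so confirm that the faster-dissociating FM2-10, also with scavenger, destains no faster. If it is faster, improve clearance before using the rate.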